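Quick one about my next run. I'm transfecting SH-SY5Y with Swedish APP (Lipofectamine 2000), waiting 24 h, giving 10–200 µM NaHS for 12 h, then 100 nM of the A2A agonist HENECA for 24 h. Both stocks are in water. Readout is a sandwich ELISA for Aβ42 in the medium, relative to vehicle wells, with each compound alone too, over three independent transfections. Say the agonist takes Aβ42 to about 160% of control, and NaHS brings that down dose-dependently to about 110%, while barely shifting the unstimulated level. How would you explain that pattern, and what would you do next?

The telling detail is that NaHS barely moves basal Aβ42. Amyloid in the medium depends on cell number, so I'd wonder about toxicity, but going from 160% to 110% that way means losing roughly a third of the cells, which should show in the NaHS-only wells too. Killing confined to the combination is unlikely with 100 nM HENECA, as is 60% extra growth from the agonist in a day.

So I'd read this as sulfide blunting A2A-stimulated Aβ42 production. A2A signals through Gs, adenylyl cyclase, cAMP and PKA, which can promote amyloidogenic APP processing. Dampening that pathway would remove most of the increase while sparing the baseline. Since sulfide largely leaves the medium well within 12 hours, it probably causes a lasting change in the cells.

Next, measure cAMP after HENECA, with and without NaHS, then substitute forskolin or a permeable cAMP analogue. Suppression of HENECA alone points to the receptor or Gs, suppression of forskolin too points to the cyclase or cAMP breakdown, and suppression of the analogue's Aβ42 response points downstream. Then measure APP, C99 and secretase activities to locate the processing step.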